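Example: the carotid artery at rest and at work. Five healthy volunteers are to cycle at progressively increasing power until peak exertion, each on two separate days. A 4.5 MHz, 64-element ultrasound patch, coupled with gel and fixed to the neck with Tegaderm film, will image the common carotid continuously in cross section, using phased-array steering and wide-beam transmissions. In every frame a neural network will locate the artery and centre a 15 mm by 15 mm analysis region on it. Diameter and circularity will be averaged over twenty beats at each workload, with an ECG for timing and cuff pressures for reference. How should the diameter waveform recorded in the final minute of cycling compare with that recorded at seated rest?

Suppose we got a misleading waveform while the ECG and cuff looked fine. Neither checks the imaging plane, so we should look there first. Sweat could loosen the film and let the patch slide, but the artery would have to leave a steered sector centimetres wide. Small shifts are likelier during one short test, and the network recentres on every frame. Complete loss would be obvious in the images.

Tilt is subtler, because an oblique cut stretches the circle. Ten degrees lengthens one axis by only about 1.5%, whereas we expect pulsation of roughly 5 to 10%. Circularity would flag larger tilts, and averaging twenty ECG-aligned beats suppresses most movement from pedalling and breathing.

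That leaves the physiology. Heart rate rises, ejection quickens and pulse pressure may roughly double, which should outweigh the stiffening of the wall.

In the final minute we should see pulses roughly two to three times as frequent, with a steeper upstroke, a much shorter diastole and a larger diameter swing, although the swing will grow proportionally less than pulse pressure. Peak diameter should be somewhat greater, mean diameter should change only modestly, and the section should stay nearly circular.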